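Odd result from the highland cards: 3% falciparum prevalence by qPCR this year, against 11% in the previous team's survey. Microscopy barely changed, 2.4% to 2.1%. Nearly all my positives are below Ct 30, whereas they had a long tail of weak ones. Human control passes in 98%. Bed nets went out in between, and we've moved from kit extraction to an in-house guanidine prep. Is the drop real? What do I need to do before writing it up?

I wouldn't report the drop as real yet. My best bet is that the guanidine prep is losing low-density infections, given the missing weak tail and steady microscopy. Nets may have helped, but falling transmission usually leaves a larger share of infections submicroscopic, whereas yours has gone from roughly 80% to 30%. The human control can't reassure you, because host DNA is abundant and can extract well while parasite DNA is lost.

Test this first by spotting a dilution series of quantified parasites in whole blood, say 100, 10, 2 and 0.5 per µL, plus negatives. Extract about six replicates per level by each method, matching punch area and elution volume, and run them together. Plasmid standards won't do, because they bypass extraction.

If the in-house prep does worse, spike its negative eluates with target and compare against water. A delay means inhibition, so add an ethanol wash and dry the silica thoroughly. No delay points to poor recovery or degradation, so review lysis and binding. Overnight lysis in guanidine thiocyanate at 65 °C can make scarce parasite DNA undetectable, so if you lyse that long, try one hour with immediate purification and judge by parasite Ct. Too little isopropanol (aim for about 17%) or substituting guanidine hydrochloride can also cost parasite signal. If the earlier assay detected RNA, check for an omitted reverse transcription step. If the preps match, compare card storage, blood input and Ct cutoffs between surveys, and look at the previous team's blanks, since contamination can also produce a weak tail.

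Then re-extract your positives and 200 to 300 randomly chosen negatives with the original kit, including blanks and a low-density positive spot in every batch. If prevalence is still 11%, about 8% of those negatives should turn positive, or roughly 16 to 25 cards. If that happens, redo the survey cards with the kit, or use the subsample for an adjusted estimate with its uncertainty. If almost none convert and the old blanks were clean, the decline is much more credible.

Before crediting the nets, check that season, villages and ages were comparable, and allow for clustering. If you can't retest, use microscopy for the trend and state that the two qPCR estimates aren't directly comparable.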